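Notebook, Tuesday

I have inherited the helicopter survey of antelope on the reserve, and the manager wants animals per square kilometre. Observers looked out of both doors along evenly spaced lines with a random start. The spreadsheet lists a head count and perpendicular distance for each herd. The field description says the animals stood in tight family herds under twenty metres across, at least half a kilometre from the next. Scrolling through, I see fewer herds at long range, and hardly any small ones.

Could the observers' bookkeeping have produced that pattern? It can when animals form loose, sprawling groups whose boundaries are a matter of opinion. A spread near the line becomes several entries, a far one becomes a single entry, and a detection curve then makes up for losses that never happened. With data like those, I would total the animals by distance band and use a fixed strip if the totals were flat.

But these herds are under twenty metres wide and half a kilometre apart. Nobody would merge two of them, and each is plainly one unit even beneath the helicopter. Small herds really are harder to see far away, so ordinary distance sampling suits this job.

I will trim the sparse tail at distance w, fit candidate detection functions with herd size as a covariate, and choose using AIC and fit checks. Then I will divide each head count by its fitted detection probability, add them up and divide by 2wL, L being total line length. Resampling lines will give the interval. My report will state the assumption that herds on the line were always seen.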